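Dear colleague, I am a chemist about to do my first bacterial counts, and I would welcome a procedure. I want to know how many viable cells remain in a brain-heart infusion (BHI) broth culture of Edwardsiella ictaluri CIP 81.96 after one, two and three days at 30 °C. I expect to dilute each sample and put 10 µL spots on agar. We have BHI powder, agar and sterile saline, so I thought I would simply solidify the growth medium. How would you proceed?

Order one more ingredient, bovine liver catalase, and put it in the agar at 100 U/mL. Your strain grows well in BHI broth, but on plain BHI agar it produces patches that cannot be counted. With the enzyme, it produces separate colonies.

1. Work out how much you need. A litre of agar takes 100,000 units, so divide that by the activity on the bottle. For a powder rated at 2,500 U/mg, the answer is 40 mg. Sigma C1345 is one suitable product.
2. Dissolve the powder just before use and sterilize the solution by filtration.
3. Autoclave the BHI agar and let it cool to 45–50 °C before mixing in the catalase. Hotter agar would inactivate it.
4. Pour straight away, and keep the set plates refrigerated in the dark.
5. Grow your culture in ordinary BHI broth, which needs no supplement.
6. On each sampling day, make tenfold dilutions and place several 10 µL spots of each on a plate with a dry surface. Let them soak in.
7. Incubate at 30 °C overnight and count a dilution with well-separated colonies. Look again at 48 hours for latecomers.
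8. Multiply the mean colonies per spot by the dilution factor, then divide by 0.01 mL. This gives colony-forming units per millilitre.

Countable colonies are no proof that every living cell has grown, particularly from an ageing culture, so describe your results as colony-forming units on catalase agar. If no dilution can be read, check for wet plates, reconsider the dilution range and confirm that a little of the enzyme fizzes in hydrogen peroxide.

Have the catalase plates ready before you inoculate, and use them on all three days.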